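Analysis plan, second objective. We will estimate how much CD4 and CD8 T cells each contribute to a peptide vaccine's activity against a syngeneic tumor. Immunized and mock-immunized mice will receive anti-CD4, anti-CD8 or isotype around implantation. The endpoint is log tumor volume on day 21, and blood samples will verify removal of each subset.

Each volume reflects the antibody's effects on the host plus any effect on the tumor itself. Whatever its lineage, a tumor bearing the target may be suppressed, concealing lost protection despite isotype controls. Before enrollment, we will therefore stain challenge cells and tumor recovered from untreated mice with both depleting clones, excluding host lymphocytes. For any positive marker, we will replace depletion with transfers of negatively selected donor T cells, with and without that subset, into naive recipients. Subtracting antibody-treated controls is no reliable substitute, because direct killing changes the burden that immunity faces.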